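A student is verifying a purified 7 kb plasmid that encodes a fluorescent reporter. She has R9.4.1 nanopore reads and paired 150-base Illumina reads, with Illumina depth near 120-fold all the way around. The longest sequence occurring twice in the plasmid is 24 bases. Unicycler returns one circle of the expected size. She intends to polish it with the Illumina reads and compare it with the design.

**1. When does polishing a hybrid assembly with short reads alone leave avoidable errors?**

It does so when errors sit where short reads cannot be placed uniquely, as in the repeated rRNA operons of a bacterial chromosome. This is the likely reason that running medaka before NextPolish helps such genomes. The R9.4.1 reads repair the repeats, and the short reads then clear the many homopolymer indels that medaka introduces.

**2. Does this plasmid contain such places?**

No. Its longest repeat is 24 bases, so a 150-base read extends well into unique sequence. Illumina coverage is also ample around the entire circle. There is no hidden repeat copy for medaka to rescue, and running it would mainly risk adding indels that then need removing.

**3. How should the student proceed?**

She should follow her original plan. She runs NextPolish with the Illumina reads, maps them back to confirm that they support the consensus, and aligns the polished circle to the design. She then examines the reads at any difference before reporting it as a real change.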